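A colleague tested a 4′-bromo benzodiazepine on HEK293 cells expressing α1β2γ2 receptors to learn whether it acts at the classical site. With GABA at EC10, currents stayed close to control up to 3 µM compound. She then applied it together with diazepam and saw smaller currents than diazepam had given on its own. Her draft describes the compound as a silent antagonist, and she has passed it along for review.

The label is premature. This compound could potentiate at the classical site while inhibiting elsewhere, which would both flatten its curve and shrink diazepam responses. Limited evidence makes 4′ halogens particularly suspect.

She should run 1–3000 nM with and without 3 µM flumazenil in at least four independent experiments, correcting for rundown with time-matched controls. Divide currents recorded in flumazenil by the GABA-plus-flumazenil response. If this ratio declines with concentration to a plateau whose confidence interval excludes 1, she should write "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."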